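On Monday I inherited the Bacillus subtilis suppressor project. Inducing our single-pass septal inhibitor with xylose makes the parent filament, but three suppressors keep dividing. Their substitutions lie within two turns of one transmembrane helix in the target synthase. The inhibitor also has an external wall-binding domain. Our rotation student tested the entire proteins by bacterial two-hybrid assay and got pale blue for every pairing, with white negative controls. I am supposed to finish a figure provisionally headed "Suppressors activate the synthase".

That heading assumes the inhibitor still gets to the synthase. Three changes so close together could mark its docking surface, and pale blue can persist when septal recruitment is essentially lost. I don't know how common that is, so the microscope has to settle it for our strains.

I'll rebuild each change at the native locus first, because any wild-type synthase could recruit inhibitor and hide the defect. With GFP on the inhibitor and mCherry on ZapA, I'll pick rings in the red channel and score what fraction are also green. I need a blot showing similar amounts of uncleaved fusion. If it is being rapidly destroyed, I'll delete the protease responsible in the parent and all three suppressors.

Meanwhile I can make truncations and exchange domains with an unrelated single-pass protein of the same orientation. Localization and filamentation get separate columns in my spreadsheet. Damaging the wall-binding domain might stop filamentation without affecting targeting, and the bare helix might localize faintly while doing nothing else. That would be enough for a probe. If no stable piece localizes, I'll drop the fragment experiments.

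The probe then goes into the two-hybrid assay against all four synthases, next to the entire inhibitor. I'll follow with co-immunoprecipitation from Bacillus, dividing mutant recovery by wild-type recovery in each biological replicate.

For specificity, depleting the synthase should disperse the inhibitor, while depleting another member of the complex should leave it in place. Mutating the inhibitor's proposed contact face should eliminate both targeting and filamentation. A structure prediction can only help me choose residues.

Last, I'll measure lengths without xylose. Normal cells, lost green rings and reduced probe binding would change the heading to "Suppressors impair inhibitor recruitment", though they would not explain how inhibition works. Short cells or persistent green rings would keep activation or tolerance in play.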